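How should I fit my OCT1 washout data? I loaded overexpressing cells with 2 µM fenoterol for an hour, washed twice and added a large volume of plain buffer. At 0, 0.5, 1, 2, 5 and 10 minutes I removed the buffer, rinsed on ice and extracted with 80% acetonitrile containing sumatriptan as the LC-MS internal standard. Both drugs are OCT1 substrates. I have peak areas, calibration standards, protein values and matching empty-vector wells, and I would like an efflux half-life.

An ordinary decay fit is the right starting point. A second OCT1 substrate matters when it reaches intact, loaded cells. There it can inhibit efflux even well below its uptake Km, and limited evidence suggests retention can roughly double within two minutes. Your sumatriptan arrives in the acetonitrile, which destroys the membranes and ends transport, so it cannot have affected the washout.

1. Divide each fenoterol peak area by its sumatriptan peak area, and convert the ratio to an amount using your calibration curve. Flag anything below the quantification limit rather than entering it as zero.

2. Normalise each amount to protein, so that differences in cell number do not look like drug loss.

3. Express each cell line's values as a fraction of its own time-zero content. The empty-vector cells probably loaded less, so raw amounts are not directly comparable.

4. Fit the fraction remaining to exp(−k × t), separately for each independent experiment.

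5. Inspect the residuals and a semilogarithmic plot. If the points form a straight line, calculate the half-life as 0.693/k. If they level off, try P + (1 − P) × exp(−k × t), where P is the fraction that remains over this period. Report P and state that the half-life then describes the releasable pool.

6. Fit the empty-vector data in the same way, provided the signal is quantifiable. If both lines follow simple first-order loss, subtracting the empty-vector rate constant from the OCT1 rate constant estimates the transporter's contribution. Do not subtract half-lives.

7. Report the mean and spread across independent experiments, together with the temperature, loading concentration and buffer volume.

You can describe the result as the half-life of fenoterol efflux into drug-free buffer, with no correction for an interaction between the two drugs.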